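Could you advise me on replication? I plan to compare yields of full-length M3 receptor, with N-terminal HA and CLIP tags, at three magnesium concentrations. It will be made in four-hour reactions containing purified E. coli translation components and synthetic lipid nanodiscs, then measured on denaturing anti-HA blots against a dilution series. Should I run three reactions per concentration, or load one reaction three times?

Before counting replicates, I considered whether your single antibody would see all the product. When processing creates a form that a probe cannot recognise, repetition only makes an underestimate more precise. In mammalian cells, anti-HA can miss the predominant mature, N-glycosylated form of M3 tagged like yours, so totals there call for anti-SNAP/CLIP.

That problem depends on the receptor maturing through a secretory pathway. Your purified system has no such pathway and no glycosylation machinery, and nanodiscs supply neither. The elusive form is never made.

Keep anti-HA, and set up three independent reactions per concentration, since repeated loading measures only blotting error. Put all three concentrations on each gel, read the full-length band against your dilution series, and treat each reaction as one observation.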